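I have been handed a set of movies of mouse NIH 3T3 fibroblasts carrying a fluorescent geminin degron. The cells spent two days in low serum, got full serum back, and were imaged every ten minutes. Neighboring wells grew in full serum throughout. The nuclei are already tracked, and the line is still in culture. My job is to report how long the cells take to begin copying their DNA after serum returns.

I could just read off when each nucleus starts to brighten, but that marks APC/C-Cdh1 inactivation. It roughly matches the start of replication in cycling cells. In starved and released MCF10A cells, though, EdU only becomes detectable about an hour later, so my times could be early. That hour rests on thin evidence from a human epithelial line, and these fibroblasts need their own value.

I'll film fresh released and cycling wells, pulse EdU for 10–15 minutes while many cells are entering S phase, and fix immediately. After matching nuclei to traces, I'll group them by time from reporter onset to fixation, in 20–30 minute bins of over 50 cells. The delay is where median EdU rises and stays above that of reporter-low G1 cells. It should be near zero in the cycling wells and hold across replicates.

Each entry time is then onset plus delay minus the time of serum addition, with the same onset detector used throughout. Until I have that delay, my plot's axis will read "time to APC/C-Cdh1 inactivation."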